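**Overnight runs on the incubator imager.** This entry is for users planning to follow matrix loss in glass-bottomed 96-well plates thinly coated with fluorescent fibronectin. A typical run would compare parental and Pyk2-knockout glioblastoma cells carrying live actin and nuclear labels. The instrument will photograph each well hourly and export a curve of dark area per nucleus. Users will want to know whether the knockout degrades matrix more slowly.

1. Open the raw matrix and actin frames for every condition before using the curves. Some primary human glioblastoma lines tear fluorescent gelatin after Pyk2 siRNA. Whether knockout cells treat fibronectin likewise is an open question, but the imager would log any tears as degradation, and slower digestion could go unnoticed.
2. Look for sharp openings beside bright, gathered coating, since digestion usually leaves no bright border. If no condition has folds or tears, accept the curves.
3. Examine a well without cells. Damage there means the coating needs remaking.
4. If damage accompanies cells only, mask it in several coded fields per condition and rescore at the same threshold, counting only nuclei in retained regions. This shows whether the conclusion depends on the damage.
5. Log torn area and the share of cells removed, because masks may eliminate the most affected cells.
6. Keep the original curves, noting the tears, when both analyses agree. Otherwise report both, and try an earlier endpoint for all wells, provided controls have digested measurably by then.
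7. Where tearing and digestion still cannot be told apart, report no degradation rate for that condition.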